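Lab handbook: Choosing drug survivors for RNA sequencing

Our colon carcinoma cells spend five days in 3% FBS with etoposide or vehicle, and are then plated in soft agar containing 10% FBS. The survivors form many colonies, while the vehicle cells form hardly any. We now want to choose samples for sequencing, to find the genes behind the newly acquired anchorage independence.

1. Before sequencing, repeat both arms alongside untreated cells precultured in 10% FBS, plating equal viable numbers. Days in low serum can nearly abolish colony formation, even in full-serum agar.
2. Compare colonies per viable cell plated. If survivors exceed only the low-serum control, the drug may have preserved or restored an existing ability.
3. In that case, sequence both controls with the survivors, or you could mistake relief from serum suppression for a new program.

Evidence for this suppression comes from one line, so let these controls decide for ours.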